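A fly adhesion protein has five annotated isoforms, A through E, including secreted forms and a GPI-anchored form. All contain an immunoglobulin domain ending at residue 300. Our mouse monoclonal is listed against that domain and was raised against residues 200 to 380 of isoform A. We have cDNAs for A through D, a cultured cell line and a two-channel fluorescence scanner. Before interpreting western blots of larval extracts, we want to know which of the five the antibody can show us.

The immunized mouse encountered residues 200 to 380, and the monoclonal descends from one B cell that bound somewhere within them. Eighty of those residues lie outside the named domain. Predicting five positives ignores those residues, while predicting only A ignores sequence that other isoforms share. The procedure follows from this.

1. Binding depends on protein, so translate every cDNA and transcript, reconcile their names and merge identical products. If A and B differ only in untranslated regions, they are one case.

2. The epitope could lie anywhere in the immunogen, so align every protein against all of it. This step determines everything that follows. Suppose C and E match through residue 335, while D diverges after 300. The segments are then 200 to 300, 301 to 335, and 336 to 380.

3. A and B contain every segment and should react. C, D and E remain possible positives.

4. A blank lane could mean absent protein, so express tagged A, C and D separately, with an empty-vector control. Keep tags out of cleaved regions. For the GPI-anchored form, try just upstream of the anchor signal.

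5. Probe one blot simultaneously with the monoclonal and rabbit anti-tag in separate channels. Overlap means recognition, and tag alone means the protein is present but missed. Confirm with an antibody to a common region.

6. Keep the segment present in every positive and absent from every negative. If only A reacts, that is 336 to 380, and E should be negative. If A and C alone react, it is 301 to 335, and E should be positive. If all react, the epitope cannot be narrowed beyond 200 to 300.

7. Processing and release affect size and location, so examine lysate and medium separately. Untagged larval proteins will run slightly differently.

This reasoning can fail when binding depends on folding or modification. Verify the inferred segment by deletion or peptide competition.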